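Under a laser, one antibiotic-treated bacterium shows a stronger nucleic acid signal while its neighbour shows a weaker one. Both are responding to the drug, but average their spectra and the culture can look untouched, and hence resistant. Any measurement that blends opposing changes risks erasing them.

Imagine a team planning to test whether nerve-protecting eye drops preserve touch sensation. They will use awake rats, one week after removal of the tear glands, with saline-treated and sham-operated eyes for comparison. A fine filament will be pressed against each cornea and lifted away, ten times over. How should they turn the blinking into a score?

Each touch is really two events, an arrival and a departure, and the responses can diverge as the bacteria do. The evidence is slim, but at one week these dry eyes can blink less during pressure and, for unknown reasons, much more on release. Added together, the blinks can make a dulled eye seem oversensitive, hiding the very loss that the drops should prevent.

The bacteria need sorting by cell, whereas blinks need sorting by moment. The team should film filament and eyelids, trying a one-second press and a half-second window afterwards. Their sensitivity score should be the percentage of touches in which closure begins during contact, with release-only and combined percentages reported alongside.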